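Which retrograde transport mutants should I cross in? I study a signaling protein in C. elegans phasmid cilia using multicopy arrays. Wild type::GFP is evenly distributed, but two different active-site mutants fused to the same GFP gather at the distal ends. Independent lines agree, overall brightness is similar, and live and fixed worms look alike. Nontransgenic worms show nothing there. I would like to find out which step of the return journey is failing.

Hold off on the crosses until you have seen this with an unrelated monomeric tag.

Your comparison assumes that GFP affects each protein equally, but tag and mutation can interact. Many GFPs stick weakly to one another. Suppose the active protein limits its own delivery, while the mutants become a little more concentrated in the cilium. GFP could then trap the mutants alone, creating a spot that the untagged proteins would never form.

Your lines, alleles and preparations all share GFP, so they would agree either way. Equal overall brightness does not imply equal concentration at the tip, and nontransgenic worms only tell you about background.

1. Look up whether your exact GFP variant is monomeric.
2. Remake wild type and mutant with something unrelated, such as mScarlet. One allele will do to start. Leave the promoter, linker and tagged end alone.
3. Check that the red wild type rescues the null, and choose several lines of all four constructs at comparable expression.
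4. Plot intensity along each cilium and use region means to get (tip − background)/(shaft − background). About one means no enrichment. Ask whether the mutant differs from wild type in both colors, beyond the scatter among lines.
5. Add an intraflagellar transport marker in a contrasting color. See whether it piles up too, and use kymographs to see whether your protein travels with it.

If the spot survives retagging, start your crosses, keeping delivery and retention in mind as well. If it goes, report a likely tag artifact and build nothing on it. Red proteins can also mislocalize, so break a tie with monomerized GFP or a small epitope, preferably at the endogenous locus.

Evidence for this artifact is limited, and self-association is only a proposed explanation. The new lines will tell you whether it matters in your worms.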